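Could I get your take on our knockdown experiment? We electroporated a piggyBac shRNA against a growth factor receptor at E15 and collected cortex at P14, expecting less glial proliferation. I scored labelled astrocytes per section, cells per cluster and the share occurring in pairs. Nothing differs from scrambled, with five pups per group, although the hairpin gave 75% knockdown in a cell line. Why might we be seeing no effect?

My best bet is that the hairpin isn't reducing the receptor enough in astrocytes, since cell line knockdown often overstates what happens in vivo. I'd consider these causes in order:

1. Knockdown is weak or lost. Dividing glia dilute unintegrated plasmid, and integrated hairpins can be silenced. Confirm that hairpin and reporter share one transposon, then measure the receptor in labelled astrocytes by RNAscope, immunostaining or qPCR after sorting. If it persists, try piggyBac CRISPR with two guides, or Cre in floxed mice.

2. The readout misses the effect. Local astrocyte division peaks in the first postnatal week, and by P14 clones overlap, blurring cluster size. The share in pairs can stay flat even when division falls, because it also depends on how quickly sisters separate, and some late sisters seem to stay side by side. Treat pairs as a description of arrangement and measure division directly. Give EdU at 50 mg/kg around P3 to P5, collect two hours later, and score the positive fraction of labelled astrocytes.

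3. Variation hides it. Counts per section largely reflect electroporation efficiency, so five pups will only reveal large effects. Normalise to labelled neurons, and check whether the confidence interval across pups excludes the change you expected.

4. The receptor is dispensable, or the remainder is sufficient. Related receptors may compensate, which a full knockout or combined targeting would test.

Start by measuring the receptor in spare sections, then collect one early EdU cohort across at least three litters. If strong depletion leaves EdU labelling unchanged, I'd believe the negative result.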